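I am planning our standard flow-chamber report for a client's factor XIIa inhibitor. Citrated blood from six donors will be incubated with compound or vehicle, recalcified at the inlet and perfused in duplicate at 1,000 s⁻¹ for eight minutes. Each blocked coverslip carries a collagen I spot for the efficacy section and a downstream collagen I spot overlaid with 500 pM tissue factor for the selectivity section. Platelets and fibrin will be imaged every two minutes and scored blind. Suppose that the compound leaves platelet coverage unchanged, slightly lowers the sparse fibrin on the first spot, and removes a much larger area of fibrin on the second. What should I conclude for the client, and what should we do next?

The tempting reading is weak efficacy and poor selectivity, since tissue factor should bypass XIIa. But the first spot has little fibrin to lose, so comparing areas removed mostly compares baselines. Unchanged platelet coverage fits adhesion driven by collagen and von Willebrand factor, and argues against a gross handling problem. Donor variation and scorer bias are unlikely explanations with paired, blind measurements.

I am less sure that the second spot is independent of XIIa. At 1,000 s⁻¹, plasma a micrometre above the glass moves at 1 mm/s, so it crosses a gap of a few millimetres in seconds. A protease diffuses only 10 to 20 µm in that time, and plasma inhibitors take tens of seconds or longer to remove it. XIa, IXa and thrombin from the first spot could therefore arrive still active and near the wall, even if they left too quickly to make much fibrin upstream. Citrate also permits contact activation during incubation, so the vehicle blood may enter already primed.

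Would tissue factor swamp that help? A microlitre at 500 pM over a square millimetre offers 300 molecules per square micrometre, but if only a percent or so stays bound and active, I have a few. That could be near the threshold for fibrin at this shear, where losing a modest contact contribution removes a large area. Some labs see such a loss when XIIa is blocked on tissue factor surfaces, while others do not. I think this on-target explanation is quite plausible, though inhibition of Xa, VIIa or thrombin would look the same.

I will tell the client that the compound reduces fibrin without changing platelet coverage, and that selectivity is unresolved because this spot may depend on XIIa. Next I will repeat with the tissue factor spot alone in the channel, comparing compound and vehicle with and without saturating corn trypsin inhibitor added at collection. If fibrin persists under that blockade and the compound removes no more, selectivity is supported. Further loss would point to another target, while no remaining fibrin would mean our coating is too weak to test it.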